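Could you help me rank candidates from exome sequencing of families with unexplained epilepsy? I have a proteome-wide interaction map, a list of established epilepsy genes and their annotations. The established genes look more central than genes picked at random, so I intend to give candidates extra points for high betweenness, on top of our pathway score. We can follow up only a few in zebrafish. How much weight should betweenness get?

Before assigning any weight, test betweenness against non-disease genes with the same mix of functions. Epilepsy genes favour processes such as synaptic signalling, which have their own network positions, so you may be scoring pathways twice. Proteome-wide screening and degree matching cannot prevent that.

Since annotations overlap, begin with a random, equally sized control set and keep single-gene swaps only when they lower Σₜ(disease count − control count)² across broad process terms. Continue to a plateau, and repeat for 1,000 sets. If the excess disappears, add no points. If it persists, tune the weight on held-out genes.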